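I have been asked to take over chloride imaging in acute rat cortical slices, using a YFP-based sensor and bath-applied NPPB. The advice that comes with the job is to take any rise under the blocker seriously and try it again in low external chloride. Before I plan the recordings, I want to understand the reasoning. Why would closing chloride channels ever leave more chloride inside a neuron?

The cause is unsettled. What I can say is that NPPB raises the baseline signal in cultured hippocampal neurons and depolarizes them by around 10 mV. Lowering outside chloride removes the rise, though there I am leaning on a few cells with no parallel pH measurement.

I see two candidates. Depolarization could pull chloride through whatever remains open, once voltage is positive to the chloride reversal potential. Or the drug could slow extrusion while influx carries on. Both need outside chloride, so lowering it is a useful test either way. To blame voltage, I would need imaging under gramicidin voltage clamp.

My slices lie beyond that culture evidence, so I will allow for a rise without counting on one. I'll record at least 4 minutes in vehicle, then apply 100 μM NPPB alone until the trace settles. Any rise gets a repeat in gluconate-based solution with 8 mM chloride, followed by pH and optical checks if it persists. If it drops out, I'll log it as probably chloride and keep those slices in the dataset.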